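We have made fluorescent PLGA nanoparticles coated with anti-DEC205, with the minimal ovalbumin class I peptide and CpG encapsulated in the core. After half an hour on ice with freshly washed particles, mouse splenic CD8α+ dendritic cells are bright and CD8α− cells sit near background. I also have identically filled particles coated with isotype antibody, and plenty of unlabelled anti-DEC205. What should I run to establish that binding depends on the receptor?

Start with the usual receptor block and isotype comparison, which are the right tests here. Minimal peptides and CpG can bind dendritic cells independently when they hang exposed from an antibody, but yours are enclosed, so cargo competition is unnecessary. Incubate cells with or without 100 µg/ml unlabelled anti-DEC205 for 15 minutes, then add a subsaturating particle dose on ice. Run the isotype particles at the same dose and compare median fluorescence within each subset. If blockade lowers CD8α+ staining to the isotype level, near background, report the binding as DEC205-dependent.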